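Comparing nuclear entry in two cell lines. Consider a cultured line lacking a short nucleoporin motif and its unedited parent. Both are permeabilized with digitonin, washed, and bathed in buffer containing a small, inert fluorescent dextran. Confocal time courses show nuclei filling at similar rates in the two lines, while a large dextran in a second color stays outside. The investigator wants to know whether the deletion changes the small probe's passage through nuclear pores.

Compare the entry rates directly, using the rising part of each curve. The final brightness is much less informative, because fast and slow nuclei both eventually equilibrate with the bath.

An unchanged rate needs more scrutiny when cargo rides on a reusable carrier, such as an importin or Pex7. Spare carrier can then sustain delivery despite faulty recycling, so one lowers its abundance, retests the mutant, and checks for trapping. An inert dextran, however, crosses the pore by diffusion. There is no carrier reserve to conceal a change, and the standard analysis applies.

1. Select intact nuclei. Discard any that admit the large dextran, applying the same threshold to both lines.

2. Subtract background and measure the mean intensity inside each nucleus and in the nearby bath at every time point. Confirm that the detector is not saturated and that bleaching is slight.

3. Divide nuclear intensity by bath intensity to obtain R(t). Fit R(t) = P − (P − R0) exp(−kt), where R0 is the initial ratio, P is the plateau, and k is the entry rate constant. Several frames must precede the plateau for the fit to be useful.

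4. Account for nuclear size. Multiplying k by nuclear volume and dividing by surface area gives an apparent envelope permeability. To interpret this per pore, check that pore density is similar between lines.

5. Average the nuclei within each independent preparation, and use preparations as the replicates. Calculate the mutant-to-parent permeability ratio and its confidence interval.

If the interval lies closely around one, report that the deletion does not measurably alter passive entry of this probe. A wide interval calls for more preparations. No depletion experiment is needed to support the conclusion, which applies to the probe size tested and leaves receptor-mediated transport as a separate question.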